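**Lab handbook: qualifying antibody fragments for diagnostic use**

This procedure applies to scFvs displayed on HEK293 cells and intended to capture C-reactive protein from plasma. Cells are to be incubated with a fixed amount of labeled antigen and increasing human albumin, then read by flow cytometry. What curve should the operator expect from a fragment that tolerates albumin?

1. Do not assume a flat curve. Albumin can raise binders' signals in staphylococcal ERBB2 display, so our system needs checking.
2. Stain a non-binder and an unrelated antigen binder that lacks albumin binding at 0 and 600 µM albumin in matched buffer. A non-binder alone misses a rise that requires binding. If neither changes, expect a flat baseline.
3. Keep both in every titration, at every concentration, because candidates are judged against the binding control's curve.
4. Since a shared rise proves neither improved affinity nor absence of competition, record it as retained binding.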